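Iodixanol is meant to make cell-laden gels easier to see through, by matching their refractive index to the cells'. I read today that it also blocks collagen from forming fibrils, so a premixed gel stays liquid at well below the optically useful dose.

My other reading was on plant wall staining. A high-salt wash that serves some antibodies well leaves others faint, probably by loosening their grip, and their targets seem rare. Both times, something added generously for a side purpose interferes with the main event.

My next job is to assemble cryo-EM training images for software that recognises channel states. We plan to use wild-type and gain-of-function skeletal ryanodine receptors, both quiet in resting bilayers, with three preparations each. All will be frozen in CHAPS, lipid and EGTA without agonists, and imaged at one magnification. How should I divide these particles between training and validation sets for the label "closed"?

CHAPS is my generously added helper, and gating is what it could disturb. As with the antibodies, one protein's tolerance says little about the other's. Unlike those cases, though, the known bias here is activation: probably owing to the detergent, a sensitized mutant can be mostly open while matched wild type remains closed. I could be teaching the software that open pores are closed, and all three preparations would repeat the error. Nor can I postpone the additive, as one might with collagen, because it keeps the receptor soluble.

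Labels must come before the split. I'll get bilayer recordings with 2 mM ATP at 40 nM free calcium, which reveal differences that resting ones conceal. I'll classify pilots with buffer, detergent, grids and processing matched, assign states by inner helices and gate radius, and check that mutant and wild type rank as they do under stimulation. Only verified closed classes get the label, and then I'll hold out one preparation of each for validation.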